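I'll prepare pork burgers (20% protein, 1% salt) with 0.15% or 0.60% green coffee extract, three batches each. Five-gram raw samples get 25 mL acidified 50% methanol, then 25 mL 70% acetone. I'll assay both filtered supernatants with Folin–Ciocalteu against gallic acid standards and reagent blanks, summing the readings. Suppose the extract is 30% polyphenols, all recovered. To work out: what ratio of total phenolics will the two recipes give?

A 5 g sample contains 7.5 mg of extract at the low dose and 30 mg at the high dose. At 30% polyphenols and full recovery, that gives 2.25 and 9.0 mg, or 0.45 and 1.80 mg per gram of burger. The added polyphenols therefore differ fourfold.

The readings will keep that ratio only if the pork contributes almost nothing. However, Folin–Ciocalteu measures reducing substances generally, including tyrosine, tryptophan, small peptides and thiols such as glutathione. Each sample contains about 1 g of protein. Most will precipitate or stay in the pellet, but free amino acids and small peptides will dissolve in the acidified methanol and pass through the filter. Reagent blanks contain no meat, so they will not remove this signal.

Is it large enough to matter? Soluble material giving a colour equivalent to just 0.1% of the protein mass would add 0.2 mg per gram, nearly half the low dose. As a rough estimate, the pork could contribute 0.2 to 1 mg of gallic acid equivalents per gram. Both recipes share this background, but adding the same amount to both pulls their ratio towards one.

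If the coffee polyphenols respond like gallic acid, the ratio is (1.80 + B)/(0.45 + B), where B is the background. Backgrounds of 0.2, 0.5 and 1.0 give ratios of 3.1, 2.4 and 1.9. Chlorogenic acids generally give less colour per milligram than gallic acid, which would lower these somewhat further.

I should include an extract-free burger from each batch and process it identically. Subtracting its reading should restore a ratio near four for the added phenolics. As planned, the 0.60% recipe will read roughly two to three times as high as the 0.15% recipe, with the exact ratio depending on the pork background.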